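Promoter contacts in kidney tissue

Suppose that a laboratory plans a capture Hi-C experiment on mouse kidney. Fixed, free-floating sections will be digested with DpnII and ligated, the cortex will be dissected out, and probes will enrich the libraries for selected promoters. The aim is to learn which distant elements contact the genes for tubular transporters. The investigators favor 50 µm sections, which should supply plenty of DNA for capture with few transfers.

Capture can only enrich junctions that digestion and ligation have already made, so section thickness must be settled first. In floating sections of fixed mouse liver, MboI digests poorly above about 10 µm. A different tissue and enzyme might shift that limit, which makes it a reason to check before cutting kidney thick. Micrococcal nuclease cannot provide the check, because it digests liver well even at 50 µm. Use DpnII itself, as follows.

1. Start from the liver fixation, treating small blocks with 1% paraformaldehyde for 4 h at 17°C and quenching with glycine.
2. From one block, cut 10, 20 and 50 µm vibratome sections in ice-cold PBS. Match the amounts of tissue, for example with ten, five and two sections of equal area. Prepare extra material for undigested controls.
3. Lyse for 20 min on ice in buffer with 0.2% Tween-20.
4. Give every sample a full hour in 1.2% SDS at 65°C, followed by 15 min in 1% Triton X-100 at 37°C.
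5. Digest with DpnII overnight at 37°C.
6. Reverse the crosslinks in a portion of each sample and run the DNA beside its undigested control. Compare how far the DNA has shifted toward smaller fragments.
7. Take the remainder through biotin fill-in for 2 h at 37°C and ligation for 8 h at 25°C. Look for a sharp band of high molecular weight in the de-crosslinked DNA.

In the main experiment, stain and dissect after ligation, then prepare libraries and capture them. The need for more DNA can be met by pooling additional sections.

The laboratory should plan on 8–10 µm, and adopt a thicker section only if it digests as well as the 10 µm sample and also ligates properly.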